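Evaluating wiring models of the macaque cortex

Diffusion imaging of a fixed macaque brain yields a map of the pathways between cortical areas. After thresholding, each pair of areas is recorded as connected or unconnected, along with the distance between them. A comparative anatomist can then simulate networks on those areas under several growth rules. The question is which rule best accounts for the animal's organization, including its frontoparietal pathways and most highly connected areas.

Most analysts begin by comparing cumulative distributions of degree, clustering, betweenness and edge length, and choosing the rule whose largest discrepancy, max(KS), is smallest. In human cortex, this mostly rewards short-range structure. Displacing short edges harms the score more, while displacing long edges alters the hubs more. That rewiring evidence comes from a single human network, so its strength in macaques must be checked.

Begin with the measured network and replace its edges one by one with unconnected pairs a similar distance apart, never moving an edge twice. Work upward from the shortest, downward from the longest, and in random order, averaging about 30 repeats of each. Plot the four discrepancies and the correlation with the original degrees against the fraction moved. If the longest-first curves lose degree agreement while the score stays comparatively low, the score cannot certify hubs.

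Then give each rule a degree rank correlation and, for each length band, the proportions of true edges found and simulated edges that are wrong. The human boundaries of 30 and 90 mm need resetting for this smaller brain. Claims about distant pathways must rest on the longest band.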